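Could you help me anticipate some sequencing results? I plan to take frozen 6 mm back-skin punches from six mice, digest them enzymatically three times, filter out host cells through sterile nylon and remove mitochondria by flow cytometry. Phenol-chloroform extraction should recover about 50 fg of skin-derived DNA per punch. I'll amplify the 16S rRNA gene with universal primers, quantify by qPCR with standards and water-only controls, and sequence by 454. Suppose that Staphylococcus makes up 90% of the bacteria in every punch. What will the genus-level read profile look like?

It helps to convert your yield into genomes first. A staphylococcal genome weighs roughly 3 fg, so even if all 50 fg is bacterial, you have only about 15 to 20 genomes, or around 100 copies of the 16S gene, per punch. Any residual mouse DNA, or using only part of the extract, lowers that further.

Universal 16S profiling works well on material such as stool and soil because sample DNA vastly outnumbers the bacterial DNA in the reagents. Your samples lack that margin. Digestion enzymes, sheath fluid, extraction reagents and polymerase can together contribute, as a rough estimate, hundreds to thousands of copies. Just 100 contaminating copies would halve Staphylococcus to 45% of reads, and 1,000 would bring it to about 8%. Water-only controls reveal contamination from the PCR, but miss everything introduced upstream.

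With so few templates, chance also matters. The other 10% of the community amounts to one or two genomes, so those genera will appear and disappear between punches.

I would expect a profile dominated by contaminants, with Staphylococcus a variable minority far below 90%. Typical candidates are Pseudomonas, Ralstonia, Bradyrhizobium, Sphingomonas, Acinetobacter and Cutibacterium, although the mix depends on your reagent lots. The six mice may look alike simply because they share that background. Before sequencing, carry blanks through the whole procedure and compare their 16S counts with the punches. To get well above them, use more skin and extract it directly with bead beating, skipping filtration and sorting.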